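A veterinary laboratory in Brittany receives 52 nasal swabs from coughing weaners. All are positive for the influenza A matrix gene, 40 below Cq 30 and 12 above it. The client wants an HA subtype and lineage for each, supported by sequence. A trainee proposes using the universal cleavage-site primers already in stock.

**1. Will failures be confined to the 12 weak swabs?**

Probably not. A universal pair validated largely in birds can miss most European swine samples, even at low Cq. Plenty of template does not ensure that primers bind. If another segment amplifies from a failed extract, suspect primer fit before RNA damage.

**2. What should the trainee set up?**

She should pool four pairs, one each for avian-like H1, human-like H1, pandemic H1 and H3. Each comes from its own recent regional alignment and covers 180–230 bases across the cleavage site, with few degenerate positions and closely fitting 3′ ends. She runs a 45-cycle one-step RT-PCR with 0.2 µM per primer and annealing at 55°C, then sequences the gel-purified bands and compares them with lineage references.

**3. How many assignments should she budget for?**

Across all attempts, she can allow roughly nine in ten below Cq 30 and one in six above: 40 × 0.9 + 12 ÷ 6 = 38, or about three quarters. These rates are tentative, so she should revise them after a pilot containing every lineage.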